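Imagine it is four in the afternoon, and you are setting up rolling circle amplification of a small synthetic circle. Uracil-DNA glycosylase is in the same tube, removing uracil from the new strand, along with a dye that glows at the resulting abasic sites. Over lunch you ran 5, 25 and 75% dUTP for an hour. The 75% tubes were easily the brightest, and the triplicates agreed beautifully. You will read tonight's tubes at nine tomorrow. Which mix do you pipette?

Most people say 75%, and in doing so they assume that the curves never cross. Here you should expect them to. Plenty of dUTP puts you ahead for something like 100 minutes, but after a long incubation the brighter tubes are those below about 2%. Your lovely triplicates only tell you who was winning at lunch.

Why would fewer labels give more light? Probably because crowded dyes quench one another and loosen the duplex in which they shine best. That explanation is unproven, and the numbers may move with your circle and your dye, so you have to measure.

If you can run only one mix tonight, make it 1%. Better still, run six: 0, 0.5, 1, 2, 10 and 100%, with the sum of dUTP and dTTP identical throughout. Let the reader collect until nine. Subtract the zero tube, and rank what remains at that final reading. Should your smallest dose win, go lower the next night. Then repeat the best mix alongside those on either side. Your pilot has to last as long as your experiment.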